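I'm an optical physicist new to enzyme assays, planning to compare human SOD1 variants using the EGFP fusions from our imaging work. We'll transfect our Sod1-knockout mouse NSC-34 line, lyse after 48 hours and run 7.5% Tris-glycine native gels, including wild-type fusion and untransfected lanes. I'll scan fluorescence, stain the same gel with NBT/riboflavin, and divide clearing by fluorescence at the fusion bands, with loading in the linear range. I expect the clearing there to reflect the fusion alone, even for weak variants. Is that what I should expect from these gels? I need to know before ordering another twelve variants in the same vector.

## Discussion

The issue is whether anything besides the fusion could remove superoxide at the position of the fluorescent band. SOD1 is a dimer, so in ordinary cells a tagged subunit can pair with an endogenous mouse subunit, giving a fluorescent, active band even when the variant is dead. The knockout removes that partner. Cleavage of the tag could supply untagged subunits, but these would be the same variant, and both the resulting dimers and free EGFP should generally migrate apart from the intact fusion.

Lysis also releases mitochondrial SOD2, which clears this stain and forms a tetramer close in mass to the fusion dimer. However, native migration depends strongly on charge, and the more acidic SOD1 fusion should run ahead of it. Any overlap would also appear directly as clearing at that position in the untransfected lane already planned.

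During staining, EGFP absorbs some of the blue light that excites riboflavin, but a band from cell lysate should absorb far too little to leave a pale patch by shading. Scanning first avoids bleaching and obscuring of the fluorescence by the stain, and linear loading deals with saturation.

Finally, fusion molecules lacking copper can fluoresce without being active, while aggregates may be lost in the pellet or remain in the well. Neither adds foreign activity. They mean that the ratio describes activity per soluble fluorescent fusion in the band, including how well that variant acquires its metal in these cells.

Clearing at the fusion bands is therefore very likely to reflect the fusion alone, even for weak variants, although the weakest may fall below detection. The planned controls are adequate, and it is reasonable to order the twelve variants in the same vector.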